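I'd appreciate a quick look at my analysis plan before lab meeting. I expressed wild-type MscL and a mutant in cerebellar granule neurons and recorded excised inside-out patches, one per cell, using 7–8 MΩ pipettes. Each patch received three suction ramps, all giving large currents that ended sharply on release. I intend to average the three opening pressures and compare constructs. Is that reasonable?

Yes, go ahead. A few ramps can mislead in cell-attached recordings, where the cytoskeleton probably resists stretch at first and small, partial responses can conceal a mutation's effect. Your patches are excised, so that support is already reduced, and your currents are full responses from the outset. You need no additional cycling. Read the pressure at the first evoked current in each sweep that returns to baseline, and average the readings per patch. Then compare constructs with cells as replicates, reporting the difference and its confidence interval.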